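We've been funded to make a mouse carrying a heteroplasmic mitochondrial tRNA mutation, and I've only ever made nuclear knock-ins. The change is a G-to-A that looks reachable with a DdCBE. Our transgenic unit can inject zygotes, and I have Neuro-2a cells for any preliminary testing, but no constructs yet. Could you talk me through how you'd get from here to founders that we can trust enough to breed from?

I'd select the editor in Neuro-2a, then inject it as mRNA.

1. Check the opposite-strand C. A preceding T suits standard DddA; otherwise consider DddA11.
2. Build about four TALE pairs around 14–18 bp spacers, avoiding editable bystanders. Try G1333 and G1397 splits in both orientations. Orientation influences which strand is edited, so for G1333, centre the C and start with the C-terminal half on the TALE recognizing the strand carrying your G.
3. Transfect, sort double positives and sequence at days 3–7, alongside inactive controls. Choose by whole-mtDNA specificity as well as efficiency.
4. Inject capped, polyadenylated mRNAs cytoplasmically, titrating around 50–150 ng/µl each. Check blastocyst development and editing before transfers.
5. Deep-sequence founders' entire mtDNA from ear biopsies, using long-range PCR to avoid nuclear pseudogenes.
6. Breed several clean females to wild-type males, since only mothers transmit.

Founders can be mosaic and offspring heteroplasmy varies widely, so genotype every pup. Keep independent lines and backcross to dilute nuclear off-targets.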